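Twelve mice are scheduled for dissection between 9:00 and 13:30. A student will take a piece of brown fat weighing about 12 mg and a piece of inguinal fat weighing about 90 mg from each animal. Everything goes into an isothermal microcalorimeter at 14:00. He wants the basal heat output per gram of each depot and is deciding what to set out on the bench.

**Where should the 9:00 samples go?**

They belong directly in nutrient-containing DMEM at 37 °C. Five hours falls within the six-hour limit for holding without detectable decline.

**Wouldn't ice-cold BIOPS be safer?**

No. Expect brown fat to lose about half its resting heat that way, even after warming up again.

**What shows that the baseline survived?**

He should include tissue cut just before loading and calculate each depot's held-to-fresh basal ratio with a confidence interval, since modest declines remain possible. A vigorous isoproterenol response cannot settle this, because chilled brown fat also responds strongly.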